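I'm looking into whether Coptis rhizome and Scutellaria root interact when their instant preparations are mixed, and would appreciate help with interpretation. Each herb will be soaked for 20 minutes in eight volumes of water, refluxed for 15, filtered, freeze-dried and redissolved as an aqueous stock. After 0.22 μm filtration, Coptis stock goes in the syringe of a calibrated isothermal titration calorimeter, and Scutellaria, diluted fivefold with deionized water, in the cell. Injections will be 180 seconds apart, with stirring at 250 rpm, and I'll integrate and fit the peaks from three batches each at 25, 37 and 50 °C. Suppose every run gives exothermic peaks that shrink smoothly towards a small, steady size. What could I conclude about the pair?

Shrinking peaks suggest that something in the cell is being used up, and there are good candidates. Coptis supplies cationic alkaloids such as berberine, which associate with anionic Scutellaria flavonoids such as baicalin. If the stocks are near decoction strength, rough estimates are 10–20 mM alkaloid in the syringe and 1–3 mM flavonoid in the cell. A 2 µL injection then delivers about 30 nmol to a 200 µL cell holding 200–600 nmol, so the partner could run out within about 7–20 injections. At an assumed 10–30 kJ/mol, early peaks would be several hundred microjoules.

Dilution of the Coptis stock also produces heat, and this can decline as the cell fills. To explain the curve, however, it would have to release a similar 10 kJ or more per mole of alkaloid. Dilution breaks up stacked berberine, which should absorb heat, while sugars and salts at these concentrations contribute little. Dilution is therefore a better explanation for the small final peaks than for the large early ones. Titrating Coptis into water would supply the correction.

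Proton transfer between the unbuffered extracts could also add heat. Both are mildly acidic, and berberine has no proton to exchange, so this is probably secondary unless their measured pH values differ appreciably.

Precipitation matters more for the fit. Berberine and baicalin form poorly soluble assemblies at millimolar concentrations, and filtering the separate stocks cannot prevent that. This is still an interaction, but its heat is combined with that of the initial pairing.

The reasonable conclusion is that constituents of the two preparations interact exothermically and saturably from 25 to 50 °C, most likely through alkaloid–flavonoid association and aggregation. Fitted affinities, stoichiometries and entropies are only apparent values for these mixtures. Identifying the partners would require analysing the supernatant and any precipitate, and the heat alone says nothing about therapeutic effect.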